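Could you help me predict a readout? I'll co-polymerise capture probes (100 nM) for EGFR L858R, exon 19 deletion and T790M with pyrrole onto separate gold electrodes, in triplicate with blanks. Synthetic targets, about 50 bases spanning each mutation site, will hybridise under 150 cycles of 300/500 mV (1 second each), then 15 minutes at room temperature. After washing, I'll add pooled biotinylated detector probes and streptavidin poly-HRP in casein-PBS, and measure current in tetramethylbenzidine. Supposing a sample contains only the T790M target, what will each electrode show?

Each electrode reports a sandwich assembled on its own surface. The polypyrrole holds the capture probe, the probe binds its complementary target, and a biotinylated detector binds the adjacent stretch of that target and recruits streptavidin poly-HRP. With peroxide present, the enzyme oxidises tetramethylbenzidine, which is reduced back at the electrode to give the current. The voltage pulses help hybridisation along, but retention through the washes depends on base pairing. Pooling the detectors is fine because each stays only where its target has been captured.

Could the L858R or exon 19 deletion probe also capture the T790M target? That would require a substantial run of complementary sequence, as you would have if the targets were variants of the same site. Here they come from different parts of the gene: the deletion is in exon 19, T790M in exon 20 and L858R in exon 21. A 50-base oligonucleotide around T790M contains neither of the other sites, and chance matches of a few bases will not hold through room-temperature incubation and washing. Distinguishing T790M from its own wild-type sequence is a single-base problem, but your sample contains no wild type.

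The three T790M electrodes should therefore show a clear reduction current, well above the blanks and increasing with target concentration until the response saturates. The L858R and exon 19 deletion triplicates should sit at about the blank level, showing only the small background from the substrate and residual nonspecifically bound enzyme. After blank subtraction, the chip will read positive for T790M and approximately zero for the other two.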